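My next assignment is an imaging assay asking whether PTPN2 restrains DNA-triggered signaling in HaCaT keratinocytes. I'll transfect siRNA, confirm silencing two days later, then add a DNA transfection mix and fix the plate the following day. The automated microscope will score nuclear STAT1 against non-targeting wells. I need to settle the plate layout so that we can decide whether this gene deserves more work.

My images won't show whether silencing lasted. Transfected poly(dA:dT) brings shRNA-silenced FGFR1 mRNA partly or wholly back within 24 hours in tamoxifen-resistant T47D and MCF7, with no shift in controls. That isn't established for siRNA or keratinocytes, so I'll start by checking.

I'll reserve matching wells for both siRNAs, with and without DNA, and lyse them when I fix the rest. RT-qPCR will give PTPN2 relative to non-targeting cells under each condition. If depletion holds, I'll trust the imaging. If it fades and STAT1 looks unaffected, I'll log the result as inconclusive.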